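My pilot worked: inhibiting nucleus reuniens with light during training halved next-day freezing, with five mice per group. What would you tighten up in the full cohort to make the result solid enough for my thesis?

Above all, run an independent, adequately powered replication, since small pilots overestimate effects. About 15 mice per group gives 80% power for a difference of 1.1 standard deviations. Add a few for missed targeting.

- Give fluorophore controls identical light, balance sexes, randomize within cages and score blind.
- Fix your primary measure and exclusions beforehand, and report the pilot separately.
- Map expression and fiber tips in every mouse, because reuniens is small, and verify inhibition in a few.
- Compare baseline movement, with and without light, and shock responses to exclude motor or sensory effects.
- Test in a novel context too, since reuniens affects memory specificity.
- Recall can require the inhibition present during training, though this varies between circuits. Before claiming impaired formation, add light off, on and off tests in both contexts, counterbalanced, to see whether freezing returns.

If you can afford another group, give the same inhibition in the home cage hours after training to show that timing matters.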